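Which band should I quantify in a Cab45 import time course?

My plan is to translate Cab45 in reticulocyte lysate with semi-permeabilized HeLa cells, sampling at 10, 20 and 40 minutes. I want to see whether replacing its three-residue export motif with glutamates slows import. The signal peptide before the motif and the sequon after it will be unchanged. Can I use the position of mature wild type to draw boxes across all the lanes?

Boxing the mature wild-type position is standard, but it will miss your imported mutant. Translated with semi-permeabilized human cells, triple-glutamate Cab45 is cleaved but unglycosylated, so it runs lower despite its intact sequon.

Quantify whatever survives protease instead. Keep an untreated aliquot, then treat on ice with proteinase K (0.5 mg/ml, 1 hour), benzonase (250 U/ml, 10 minutes) and fresh PMSF (6.25 mM, 3 minutes). Dilute 1:10 in 1% SDS with 100 mM Tris, and alternate 95°C heating and vortexing for 3 minutes.

Not every lab or acidic mutant gives glycan loss, so verify yours on a long gel with and without PNGase F. Wild type must shift down. A matching mutant shift means the glycan is present and you can compare directly. Little or no shift, with digested bands level, means cleavage without glycosylation. If unsure, add Asn-to-Gln versions of both proteins and an uncleavable control. A cleaved, sugar-free mutant matches its own version and runs below that control.

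Unless the shifts match, run your time course with Asn-to-Gln in both constructs and box the protected bands.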